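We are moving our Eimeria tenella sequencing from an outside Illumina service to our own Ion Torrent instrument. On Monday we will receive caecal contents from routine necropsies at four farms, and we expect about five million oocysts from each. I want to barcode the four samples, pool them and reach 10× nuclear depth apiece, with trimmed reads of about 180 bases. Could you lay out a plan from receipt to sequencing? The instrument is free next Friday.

Book the instrument for about six weeks from now. On any platform, newly harvested oocysts can give almost no parasite sequence, probably because chicken and bacterial DNA comes through cleaning. Five weeks in dichromate can raise coverage some tens of times, mostly long after sporulation is complete.

1. Clean each sample on Monday, suspend it in 2% potassium dichromate and agitate it at about 21°C.
2. Check on day three that roughly 90% of the oocysts have sporulated.
3. Continue incubating until five weeks after harvest, without freezing. This step matters most. Under a hard deadline, a little over two weeks may give about two-thirds of the coverage. Organelles make up only around 6% of parasite DNA after sporulation, so they are no argument for extracting sooner.
4. Measure parasite nuclear copies per nanogram by qPCR in weekly aliquots, and move on when the value is steady. Do check, because the timing has little evidence behind it and the optimum is unknown.
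5. Wash out the dichromate. Bleaching is reasonable here, but it has not been shown to replace storage.
6. Break the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, and extract.
7. Compare each yield with 0.5 µg per million sporulated oocysts. Far more than 2.5 µg from your samples points to foreign DNA, whatever the absorbance ratios.
8. Run a shallow pilot to find each barcode's nuclear mapped fraction, since even aged material can be far from pure.
9. Size the pool using depth = reads × trimmed length × nuclear fraction ÷ 53 Mb. If the fraction were 0.25, you would need about 12 million of your reads per farm.
10. After the full run, check the mapped fractions again and classify the unmapped reads to see what remains.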